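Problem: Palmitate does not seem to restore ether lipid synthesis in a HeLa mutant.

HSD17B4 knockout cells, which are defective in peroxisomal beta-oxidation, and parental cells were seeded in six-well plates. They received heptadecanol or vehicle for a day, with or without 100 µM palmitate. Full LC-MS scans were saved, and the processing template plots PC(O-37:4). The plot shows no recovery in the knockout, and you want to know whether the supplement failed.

Check ether PE before deciding. In beta-oxidation-deficient HeLa cells, palmitate can restore ether PE almost completely while ether PC stays flat. It also markedly lowers parental ether PC labeling.

Extract PE(O-39:7) and calculate (marker area / PE standard area) × standard amount / mg protein. Subtract the matched value without heptadecanol. Judge rescue by the knockout's own rise, comparing its level with both untreated and supplemented parental cells. Report PC(O-37:4) separately, because summing the classes dilutes the recovery and lowers the reference.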